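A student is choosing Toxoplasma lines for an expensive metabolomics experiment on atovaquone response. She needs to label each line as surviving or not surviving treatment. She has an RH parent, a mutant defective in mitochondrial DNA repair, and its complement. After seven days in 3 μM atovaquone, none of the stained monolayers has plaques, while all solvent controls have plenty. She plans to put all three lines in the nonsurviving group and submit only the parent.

**1. Which detail should delay her decision?**

One line has impaired mitochondrial DNA repair, and its plates were fixed at day 7. Such parasites can survive continuous atovaquone while growing too slowly to clear a visible patch in a week. Dead and tolerant populations then both give empty wells, so she could drop the most informative line. She needs a longer incubation. A brief drug pulse would measure recovery after washout, which is a different property.

**2. How should she obtain reliable labels?**

She should add about 500 tachyzoites per well to confluent fibroblasts and allow 4–5 hours of drug-free invasion. She then aspirates the medium and adds matched solvent or atovaquone, ideally at several concentrations across 1.5–3 μM, leaving it on until fixation.

Solvent wells go on separate plates and are fixed at days 5–7, before plaques merge. One treated set is fixed at day 5. The main plates stay undisturbed while she examines spares at high magnification on days 5 and 7. Healthy vacuole clusters without clearing mean that survivors need more time.

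At about day 12, she fixes the main treated plates for all lines together with methanol, stains with crystal violet, and counts even small plaques under a stereomicroscope. Each line's percent survival is 100 × treated plaques / solvent plaques, reported with both fixation times.

**3. What must she establish before submitting samples?**

Abundant day-5 plaques suggest resistance, whereas exclusively late plaques suggest tolerance. She should retest survivors from an unfixed well, because high survival with the same delay argues against rare selected mutants. Unrelated drugs, followed equally long, test specificity. The complement may show only partial rescue because old mitochondrial DNA damage can persist.

Day 12 rests on one mutant lineage, so her spares should guide the timing. Her labels also cannot specify whether survivors replicated slowly or resumed growth as the drug decayed.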